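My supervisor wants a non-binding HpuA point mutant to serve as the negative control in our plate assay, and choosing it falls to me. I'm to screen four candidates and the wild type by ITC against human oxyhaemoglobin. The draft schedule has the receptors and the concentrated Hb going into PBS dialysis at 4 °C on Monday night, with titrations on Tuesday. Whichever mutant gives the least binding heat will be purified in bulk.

I'm selecting for a missing signal, so anything that spoils the samples could pick my control for me. Monday night is the weak point. Millimolar human Hb and one form of HpuA can stop binding after both are dialysed overnight with no reductant, and 4 °C does not prevent it. A mutant could look dead on Tuesday, then bind in every plate assay once we make a new batch.

Could I just keep the Hb fresh, or dilute it? No. It's an open question which protein goes bad, and neither change would help a damaged receptor. I'll cover both, using the conditions that practice supports, although I know of no direct comparison with plain buffer.

1. I'll prepare fresh Hb at 1.3 mM tetramer and each receptor, including wild type, at 130–200 μM.
2. Everything will dialyse overnight at 4 °C in a large excess of PBS containing 1 mM β-mercaptoethanol, and I'll save the dialysate.
3. I'll titrate Hb into wild type first, at 25 °C, to confirm that I can see binding. The mutants will follow with identical settings.
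4. I'll inject Hb into the saved dialysate and subtract that from each run. Tetramers split on dilution, and I mustn't mistake that heat for residual binding.
5. Any mutant that looks flat will go into a short pull-down using undialysed proteins, since an interaction can escape ITC. Ordinary PBS is fine there, even if I couple dilute Hb to the beads the night before.

If reductant proves unsuitable, I'll gel-filter receptor and Hb into PBS and titrate at once, with 600–800 μM receptor in the syringe, 20–40 μM Hb in the cell and a receptor-into-buffer blank. For HpuA the two routes agree on affinity to about twofold, which is ample here, though limited solubility can cut the curve short.

I'll amend Monday's buffer now, and scale up only a mutant that is negative in both the revised titration and the pull-down.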